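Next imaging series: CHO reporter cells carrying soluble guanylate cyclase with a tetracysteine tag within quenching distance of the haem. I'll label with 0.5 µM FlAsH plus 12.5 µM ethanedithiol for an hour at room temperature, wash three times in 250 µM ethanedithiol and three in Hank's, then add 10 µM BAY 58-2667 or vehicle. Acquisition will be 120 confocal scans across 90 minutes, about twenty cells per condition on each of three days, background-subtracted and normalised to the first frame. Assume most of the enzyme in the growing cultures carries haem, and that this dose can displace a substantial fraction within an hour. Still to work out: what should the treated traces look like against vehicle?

Let's start with what sets the brightness. FlAsH bound to the tag transfers energy to the nearby haem, so haem-containing enzyme is dim. BAY 58-2667 takes over the haem pocket and has no comparable visible absorption, so displacement should relieve the quenching. With no displacement, we would expect treated cells to follow vehicle.

Could we have lost the haem during labelling? The enzyme has sensitive cysteines, and we are adding an arsenical and a dithiol. To erase the response, though, they would have to empty or disable most of the pockets. We have only 0.5 µM FlAsH with a 25-fold excess of ethanedithiol, which suppresses binding to ordinary thiols. The 250 µM washes are mild and reducing, whereas haem loss from this enzyme is favoured by oxidation, and we rinse the dithiol out. Most of the enzyme should therefore start loaded and quenched.

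What else moves the signal? Repeated scanning will bleach some dye, but both groups receive the same 120 scans, so vehicle shows us that drift. We also have nonspecifically bound FlAsH inside the cells, which subtracting an extracellular background won't remove. It enlarges the first-frame value and shrinks the fractional rise. It would have to overwhelm the tagged signal to hide substantial dequenching, and the dithiol washes are there to limit it. Neither effect should reverse the difference.

So we expect both traces to start at 1, with vehicle staying roughly flat or drifting down and treated cells climbing progressively above it over tens of minutes. The separation should be evident by about an hour and may level off towards 90 minutes. If bleaching is appreciable, we will see the rise most clearly in the treated-to-vehicle ratio. It reports haem displacement, although its size is not directly the fraction of haem lost.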